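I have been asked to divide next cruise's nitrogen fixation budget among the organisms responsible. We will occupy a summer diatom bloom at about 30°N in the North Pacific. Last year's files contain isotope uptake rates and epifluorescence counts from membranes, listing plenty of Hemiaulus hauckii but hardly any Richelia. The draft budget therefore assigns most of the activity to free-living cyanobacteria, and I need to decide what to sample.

I cannot trust that allocation. Richelia here can glow red like chloroplasts and vanish against membranes, even when almost every host carries it. I will count live, netted H. hauckii cells on glass, crush them gently, and score trichomes with terminal heterocysts under epifluorescence that passes red. Multiplying bottle counts of hosts per litre by the fraction positive and by heterocysts per positive host gives heterocysts per litre. Last year's zeros remain unverified, and assigning these symbionts a share of fixation still requires separate rate measurements.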